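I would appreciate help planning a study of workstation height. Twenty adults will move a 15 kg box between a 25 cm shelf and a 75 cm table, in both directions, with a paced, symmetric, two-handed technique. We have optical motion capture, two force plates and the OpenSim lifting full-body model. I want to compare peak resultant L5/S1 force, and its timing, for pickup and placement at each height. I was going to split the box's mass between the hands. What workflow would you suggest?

The most important change is to measure the hand forces. With the mass split between the hands, expect table-height peaks roughly 20–25% too high and low-shelf placement about 10% too high, while low-shelf pickup can be right. Those unequal errors would distort your height comparison. Peaks also move towards the start or end of handling by up to about a tenth of the phase. Don't use these figures as corrections. Results differ across labs, so the plan includes a check of your own setup.

1. Fit a six-axis load cell to each handle, and record both in synchrony with body markers, box markers and the force plates.
2. Transform the handle forces, moments and application points into laboratory coordinates. Apply them as external loads and omit the box's mass, which the readings already account for.
3. Mark pickup and placement from the box's vertical trajectory. Its first movement need not mean that the hands bear all its weight. Split each phase into quarters and extract the early and late peaks separately.
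4. Rerun a few trials your original way, giving each hand F = −(m/2)(a − g), where m is box mass, a is hand acceleration and g is the gravity vector. Plot L5/S1 force with the vertical pelvis residual, the artificial force keeping the model balanced, and shade the periods of surface contact. Where the residual exceeds 5% of peak net external force at a spinal peak, count that peak as unverified and compare it with the load-cell result.
5. Give the largest residual as well as the root-mean-square value, which can mask brief spikes. A spike reveals inconsistency without telling you how wrong the spinal force is, and a low residual leaves hand moments and horizontal forces untested.

If the check fails and you have no load cells, try leaving surface contact out of the analysis. That may remove real peaks, so what remains cannot be reported as the task maximum. Your question concerns exactly those moments, so instrument the box before you recruit.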